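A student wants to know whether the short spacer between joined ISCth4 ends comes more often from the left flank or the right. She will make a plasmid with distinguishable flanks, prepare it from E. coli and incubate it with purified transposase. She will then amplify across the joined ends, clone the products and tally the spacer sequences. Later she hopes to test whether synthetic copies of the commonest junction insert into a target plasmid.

**1. What must she do to have spacers to count?**

She should linearize the donor before the reaction, cutting once away from ends, flanks and amplicon. ISCth4 transposase gives no detectable junctions on supercoiled donor, so she could end up cloning only background. Workable conditions are 500 ng linear DNA, 500 nM enzyme and 5 mM magnesium acetate in 100 μl, for 18 hours at 37°C.

**2. Why does cutting help, and does the reason matter?**

Supercoiling might resist the bending that brings an end into the active site. Alternatively, opening the circle might let the enzyme load or the ends align. Neither explanation is established, and she should cut whichever is right.

**3. How should she proceed from there?**

She should run 35 cycles of outward-primed PCR, including separate one-end and inactive-enzyme controls, and clone the band of predicted size. Two dozen colonies is a first screen, and most may not be junctions. She should tally only joined ends with flank-matching spacers, sequencing more as needed. Integration is much faster into supercoiled DNA, so she should leave her later target uncut.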